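Can a buffer do its job and still spoil an experiment? With KPC-2, a bacterial enzyme that breaks down antibiotics, phosphate holds the pH while competing with the enzyme's substrate, so efficiency reads low. Even a weak interference counts when its source is present in bulk.

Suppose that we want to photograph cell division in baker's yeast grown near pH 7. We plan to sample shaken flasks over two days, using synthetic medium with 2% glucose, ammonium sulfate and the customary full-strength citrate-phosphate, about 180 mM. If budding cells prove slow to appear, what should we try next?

Look first at the plentiful ingredient assumed to do nothing but steady the pH. As with the enzyme, it may be holding back the very activity we want, and we could discard a healthy strain. At neutral pH, even about 35 mM citrate-phosphate gives yeast a long lag, although here the mechanism is unknown.

Unlike an enzyme assay, this culture makes a lot of acid, so using less buffer requires a second change. Switching wholly to urea can slow growth and sends pH upward. Supplying 2.5 g/L each of urea and ammonium sulfate keeps growth normal and removes much of the drift. Then 16.5 mM Na₂HPO₄ with 1.8 mM citric acid suffices, holding pH within about half a unit. Sterilize by filtration, because heat decomposes urea.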